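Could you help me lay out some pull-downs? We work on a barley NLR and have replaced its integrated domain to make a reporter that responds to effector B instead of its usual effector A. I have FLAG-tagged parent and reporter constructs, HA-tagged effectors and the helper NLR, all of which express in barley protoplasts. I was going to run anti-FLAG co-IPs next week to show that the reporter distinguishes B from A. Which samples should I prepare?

A co-IP detects association anywhere on the bait, including contacts bridged by other proteins. Most of your reporter is still the parent receptor, so A could come down even if the reporter responds only to B.

Before next week, make a third construct that lacks the integrated domain, joining the sequences on either side. Adjust plasmid amounts until A and B accumulate similarly, then test all three receptors against both effectors in one experiment. Confirm that each bait is recovered. An unrelated effector cannot substitute for the deletion, since it says nothing about where A attaches.

Let activation decide whether the reporter discriminates. Measure protoplast death with the helper present, including samples without effector and without helper. Also test the purified replacement domain against each effector by gel filtration.

If A precipitates with the deletion but neither binds the new domain nor activates the reporter, read its band as unproductive association elsewhere. B should bind, precipitate and activate. Evidence for such leftover association is limited and comes from rice receptors, so your deletion lanes will show whether it applies in barley.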